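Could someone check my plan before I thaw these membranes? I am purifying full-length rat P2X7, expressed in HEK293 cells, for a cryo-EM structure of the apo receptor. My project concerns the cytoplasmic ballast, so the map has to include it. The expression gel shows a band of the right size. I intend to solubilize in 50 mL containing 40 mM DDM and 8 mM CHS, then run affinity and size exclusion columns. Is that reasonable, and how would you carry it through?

Your receptor is the rat ortholog, and that means your extraction mix is appropriate. The case that calls for more cholesteryl hemisuccinate (CHS) is human P2X7, which is solubilized with about 17 mM because a shortage leaves its cytoplasmic domains weak or missing in an otherwise normal map. Rat and mouse P2X7 do not need that increase. Growing the protein in a human cell line does not change which ortholog it is, so go ahead as planned.

1. Thaw the membranes and homogenize them in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol. Leave room in the volume for your detergent stock.
2. Make that stock from 1.02 g DDM and 243 mg CHS Tris salt, sonicating until everything dissolves. Add it to the homogenate and bring the total to 50 mL, which gives 40 mM DDM and 8 mM CHS.
3. Mix at 4 °C for 90 minutes, then centrifuge for an hour at 186,000 × g at the same temperature. These are ordinary default settings. Keep the supernatant.
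4. Carry out the affinity step in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
5. Load the eluate onto a size exclusion column in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. Run the peak fractions on a gel to confirm that the protein is still intact, and freeze your grids.
6. Collect a small initial dataset and classify it in 3D. Look for the cap, C-cys anchor and ballast below the transmembrane helices, and note the share of particles in the complete class before committing to a long collection.

That last step is a routine check on any new preparation. Nothing you describe gives a reason to spend membranes on a sterol titration.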